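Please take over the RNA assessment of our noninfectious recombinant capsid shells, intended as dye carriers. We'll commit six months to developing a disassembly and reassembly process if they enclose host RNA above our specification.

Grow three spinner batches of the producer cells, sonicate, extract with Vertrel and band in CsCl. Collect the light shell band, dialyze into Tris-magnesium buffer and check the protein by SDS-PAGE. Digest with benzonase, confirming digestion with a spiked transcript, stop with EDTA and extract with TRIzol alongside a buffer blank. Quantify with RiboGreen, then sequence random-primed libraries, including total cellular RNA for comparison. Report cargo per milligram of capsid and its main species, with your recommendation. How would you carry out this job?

Six months of work hinges on whether the measured RNA is actually inside the shells, so I would trace what else could reach the RiboGreen tube. Free RNA should largely separate in CsCl or be digested, and Tris-magnesium suits benzonase once dialysis removes the salt. EDTA might loosen the shells, but it also stops the nuclease, and TRIzol follows. RiboGreen responds to DNA, although digestion and phase separation should remove most of it. Taking the light band excludes denser, RNA-rich particles, which is appropriate because that band is the material you would use as carrier.

The concern that survives is that resistance to benzonase does not establish enclosure. Sonication releases host ribonucleoproteins and their fragments. Vertrel removes much of the lipid and CsCl disrupts many complexes, but stable, protein-rich ones could band near empty shells, at roughly 1.3 g/mL, and shield their RNA. A naked spike would be digested while that RNA survived, and the buffer blank contains no cellular material to reveal it. Because light shells should carry little RNA, a contaminant barely visible by SDS-PAGE could supply much of the signal. Sequencing would not settle this, since a copurifying complex would look enriched over total RNA just as selectively packaged cargo would.

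I would run your workflow with two additions. First, process matched cells lacking the capsid construct, collect the same density fraction even without a visible band, and compare RNA amounts and species per cell equivalent. Second, if the shells exceed specification, immunocapture an aliquot and repeat the digestion and measurement, checking whether RNA per milligram of capsid holds steady. I would recommend disassembly and reassembly only if RNA above specification exceeds the mock background and stays with the shells. If it separates away, I would recommend better purification. I am unsure how large the background will be, but fairly confident it poses a real risk of an unnecessary six-month project.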